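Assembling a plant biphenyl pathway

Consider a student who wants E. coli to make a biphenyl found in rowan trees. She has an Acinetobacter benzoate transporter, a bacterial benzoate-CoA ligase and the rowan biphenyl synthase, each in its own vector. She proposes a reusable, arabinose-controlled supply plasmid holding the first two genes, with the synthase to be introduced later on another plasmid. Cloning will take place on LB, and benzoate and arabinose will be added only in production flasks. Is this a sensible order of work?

The supply plasmid gives the cell a way to make benzoyl-CoA and no way to get the CoA back. This can matter long before production begins. A promoter without inducer still leaks, and the yeast extract in LB contains traces of benzoate derivatives. Because the CoA pool is small, even slow conversion to a stable thioester could deplete it. Two genes that are harmless separately may thus be apparently unclonable together.

The remedy is to include a consumer, which need only keep up with the trace flux. Its benefit can outweigh the inconvenience of a larger assembly. The work proceeds in five steps.

1. Examine each plasmid as it will exist in the cloning host, including temporary intermediates. Look for uptake and activation without CoA release, treating undefined ingredients as possible substrates.
2. Select an enzyme that liberates CoA or makes a readily hydrolyzed thioester. Biphenyl synthase suits this case even though it is slow, because it releases CoA and uses malonyl-CoA that the host already makes.
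3. Install the synthase on the supply plasmid before or during the joining of the other two genes. This is the decisive step, since a plasmid introduced later cannot protect the initial transformants. A second copy can still be supplied for production.
4. If a version without the synthase fails repeatedly, redesign it instead of sequencing further colonies. Stronger repression and defined medium are plausible but untested alternatives.
5. Verify that survival has not come from loss of function. Assay benzoyl-CoA formation, then compare growth with a transporter-free control at graded benzoate concentrations, with and without arabinose. Extra inhibition indicates uptake, and extra inhibition without arabinose reveals leak.

The basis for this practice is qualitative and confined to benzoate, and neither the CoA loss nor the trace substrate has been measured in this setting. Comparing clone recovery on rich and defined media offers a practical test.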